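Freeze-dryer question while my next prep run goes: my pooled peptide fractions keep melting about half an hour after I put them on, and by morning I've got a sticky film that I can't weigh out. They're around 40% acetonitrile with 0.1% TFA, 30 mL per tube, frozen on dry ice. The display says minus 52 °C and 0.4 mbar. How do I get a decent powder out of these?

The acetonitrile is almost certainly the problem. At 40%, the mixture only freezes completely below about minus 45 °C, so it melts easily as the tube warms. Your minus 52 °C condenser also traps acetonitrile poorly, which spoils the vacuum.

Remove most of it on a rotary evaporator with the bath at 30 °C, or dilute with water to 10 to 15%, which means 80 to 120 mL for each current tube. If the peptide clouds during evaporation, add back just enough acetonitrile to clear it.

Fill containers no more than a third full and freeze them thoroughly, ideally in liquid nitrogen with the caps loose, tilting or rotating to make a thin layer. Load them straight away with vented lids, letting the vacuum recover between additions. Aim for around 0.1 mbar and allow 24 to 48 hours.

If they still melt, defrost and drain the condenser, then run the machine empty. Failure to get to about 0.1 mbar points to the vacuum setpoint, a leaking seal or tired pump oil. If it gets there easily, load fewer tubes and insulate them.

Your sticky films should be recoverable. Dissolve them in a few millilitres of water with minimal acetonitrile and dry them again in preweighed vials, so you can weigh by difference without chasing static powder.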